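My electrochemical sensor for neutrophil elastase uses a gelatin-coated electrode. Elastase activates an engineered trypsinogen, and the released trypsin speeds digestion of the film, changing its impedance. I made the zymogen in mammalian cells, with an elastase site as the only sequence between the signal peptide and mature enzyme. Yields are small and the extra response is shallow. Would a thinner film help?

A thinner film would leave the likely cause untouched. Trypsinogen lacking its acidic propeptide can express poorly and deliver only about a quarter of the activity, whatever the readout. Restore the whole propeptide between the signal peptide and your elastase site, making sure elastase cuts exactly at trypsin's mature N-terminus. The benefit is unproven for elastase, so compare both constructs in solution, measuring yield and activity per milligram separately, before changing the film or site. Use the restored version only in samples free of enterokinase, which can still activate it.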